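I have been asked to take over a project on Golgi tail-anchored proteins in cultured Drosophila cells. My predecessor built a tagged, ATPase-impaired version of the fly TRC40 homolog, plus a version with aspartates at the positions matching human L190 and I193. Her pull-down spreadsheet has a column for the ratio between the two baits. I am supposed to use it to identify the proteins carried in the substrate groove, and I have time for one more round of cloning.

That ratio only works as a simple filter if the aspartate groove binds nothing. In human TRC40, it releases ordinary clients but keeps, or even enriches, golgins with a central transmembrane histidine. With a Golgi project, I could be filtering out the proteins I most want.

I will first read each fly transmembrane segment and flag central histidines. Whether a protein survives without the pathway is no guide, because clients with backup routes can still need the groove to bind.

My cloning should go to a trap with lysines at the same two positions. I will pull down all three baits and an empty-vector control from detergent-free cytosol, blot, and divide client by bait before comparing with the original trap. A drop with aspartates supports ordinary groove binding. A drop only with lysines suggests charge-sensitive groove binding. Persistence with both suggests some other interaction.

The histidine clue comes from just three human golgins and may not transfer to flies. I will therefore test unflagged survivors too, and plan histidine substitutions before claiming a cause.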